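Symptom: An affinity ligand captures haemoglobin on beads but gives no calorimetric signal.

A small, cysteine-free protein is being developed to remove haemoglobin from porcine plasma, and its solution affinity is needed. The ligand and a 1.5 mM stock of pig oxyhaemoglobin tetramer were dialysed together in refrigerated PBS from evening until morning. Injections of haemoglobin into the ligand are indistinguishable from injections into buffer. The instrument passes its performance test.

Likely cause: The proteins may have been damaged during dialysis. Above roughly 1 mM tetramer, a night without reductant can abolish binding despite refrigeration. Superoxide and peroxide from haem autoxidation are suspected, although this is unproven. A normal visible spectrum cannot rule out side-chain damage.

Remedy: Replace both samples, since late addition of reductant may not rescue them. Add 70 μL of neat β-mercaptoethanol per litre of PBS (1 mM) just before dialysing overnight at 4 °C. At 25 °C, deliver about 1.3 mM tetramer in 2 μL injections into 130–200 μM ligand. Subtract a full titration into dialysate, because tetramers splitting into dimers contribute heat.

Alternative: Exchange fresh proteins into matching buffer by gel filtration, then immediately inject 600–800 μM ligand into 20–40 μM haemoglobin. Correct for ligand dilution. This arrangement can work without reductant.

Verification: A known binder that recognises the protected haemoglobin but fails with the earlier stock identifies a handling fault. If the ligand stays silent with protected material, try another temperature and check solution binding by NMR.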